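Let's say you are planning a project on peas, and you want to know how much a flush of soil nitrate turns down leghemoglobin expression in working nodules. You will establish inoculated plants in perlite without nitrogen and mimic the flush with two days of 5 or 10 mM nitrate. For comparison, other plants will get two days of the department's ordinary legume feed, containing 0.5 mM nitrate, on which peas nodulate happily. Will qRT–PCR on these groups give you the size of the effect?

Think about why that feed seemed harmless. Peas make nodules on it. But that tells you only that the organ can form, and you are asking what its genes are doing.

In the model legume Lotus japonicus, nodules raised without nitrate can lose something like a third to two-thirds of their leghemoglobin transcripts after two days at 0.5 mM. Peas may or may not do the same. If they do, your comparison plants have already gone partway down the slope, and you will measure only the remainder. You can't fix that with a number from Lotus, but you can find out with one extra group.

So here is what you do. Grow all your inoculated peas on nitrogen-free solution until they are well nodulated, taking four weeks after inoculation as a starting point. Then leave one group on that solution. This is the step that matters most. Give the others 0.5, 5 or 10 mM potassium nitrate in the same solution for two days, and include 10 mM potassium chloride to see what salt alone does.

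Harvest them all at the same age. Measure each leghemoglobin gene separately, since they need not respond equally, and normalize to the geometric mean of two reference genes that are stable in your nodules. Then divide each group's value by that of the nitrate-free group.

Be careful how you describe the answer. You have measured transcripts, so claims about protein or nitrogen fixation need their own assays. And you have tested two days. The effect of continuous low feeding isn't established, as plants might acclimate or use up the nitrate between waterings.

For your pea project, then, make zero nitrate the baseline and plot the department's feed concentration as the first dose on the curve.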